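Every label adds size, charge or oily surface to a molecule, and so may change what that molecule does.

Sensor builders encounter this when they insert fluorescent proteins into the moving loops of a hinged binding protein. They can get fewer working sensors than by using its nearly stationary ends, probably because the insertions interfere with folding or closing.

Circadian researchers face something similar. Brain slices with luciferase fused to the clock protein PER2 keep nearly normal time, yet respond less to its partner CRY1. The fusion is a possible, unproven cause. In neither case does a visible signal guarantee native behaviour.

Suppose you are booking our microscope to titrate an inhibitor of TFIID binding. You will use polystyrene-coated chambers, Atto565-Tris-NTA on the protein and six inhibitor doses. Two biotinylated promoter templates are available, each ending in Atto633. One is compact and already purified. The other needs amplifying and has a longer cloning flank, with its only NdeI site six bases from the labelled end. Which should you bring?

Here the label to question is the DNA's. Whereas those fusions seem to weaken a function, Atto633 may add one: it has been reported to attract Atto565-Tris-NTA, though the strength and mechanism are unknown. Such events occur at DNA positions and could persist at every dose, making a complete inhibitor look partial. Relocating the label, as sensor builders do, would leave it accessible, and bleaching would leave its remnants.

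We recommend the second template, because its dye can be cut off before protein arrives. Confirm that cleavage leaves the whole TFIID footprint and flanking DNA tethered. Map at low power, digest with NdeI without moving the stage, and wash out enzyme, fragments and buffer. Omit any spots still visible, then measure each dose against the recorded positions.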